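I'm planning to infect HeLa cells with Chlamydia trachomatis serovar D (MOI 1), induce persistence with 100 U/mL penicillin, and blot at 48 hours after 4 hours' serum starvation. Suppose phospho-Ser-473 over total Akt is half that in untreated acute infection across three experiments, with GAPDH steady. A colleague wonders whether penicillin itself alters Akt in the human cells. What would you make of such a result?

Penicillin works by acylating the enzymes that cross-link peptidoglycan, which stops chlamydiae dividing and leaves enlarged, aberrant bodies. HeLa cells have no such target. Could it still lower Akt phosphorylation directly? It would need a substantial off-target effect at 100 U/mL, but that is the ordinary concentration in culture medium, in which HeLa cells routinely grow and show normal Akt signalling. So I can't see it explaining a halving. Both groups get the same starvation, and dividing by total Akt accounts for differences in its abundance. I'd conclude that at 48 hours, penicillin-induced persistent infection supports about half as much Akt Ser-473 phosphorylation as acute infection does.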